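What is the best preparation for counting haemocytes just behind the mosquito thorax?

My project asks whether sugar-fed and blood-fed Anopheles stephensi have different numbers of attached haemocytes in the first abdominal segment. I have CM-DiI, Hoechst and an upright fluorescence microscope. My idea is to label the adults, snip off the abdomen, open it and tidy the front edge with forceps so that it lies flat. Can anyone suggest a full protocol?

Leave the mosquito in one piece and count through its back. Injected CM-DiI is selective for haemocytes in an intact animal, but damaged flight muscle incorporates it too. Snipping off the abdomen and tidying the edge would tear fibres right beside your target, and their glow would conceal cells. You cannot assume that fixing or washing will solve this.

1. Inject about 75 µM CM-DiI with 0.75 mM Hoechst 33342 in PBS through a small puncture away from the area you will score.
2. Keep the mosquito alive for 20 minutes at 27°C.
3. Anaesthetise it with cold. Do not split the thorax, remove the abdomen or pick at muscle.
4. Secure it on a slide with its back facing up. Move the wings to expose the junction, and avoid pressing on the thorax.
5. Focus through the dorsal cuticle straight away. Count labelled cells between the same anatomical landmarks every time, confirming nuclei where you can see them.
6. If you need flat mounts for anatomy, make them afterwards or from spare animals.

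To see how much the preparation matters in your hands, count some mosquitoes intact, dissect those same individuals and recount the same region. For each, calculate the intact count minus the dissected count, and look for muscle fibres that have become fluorescent. Expect fewer identifiable cells after dissection. There is no established correction factor, so only your own pairs can tell you the size of the loss.

Whole-animal imaging can still miss deep cells and those under dark cuticle. Check that cells are comparably visible in your two feeding groups, particularly if their autofluorescence differs, and prepare both groups identically. If you later count somewhere far from the flight muscles, such as segment eight, ordinary dissection is fine.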